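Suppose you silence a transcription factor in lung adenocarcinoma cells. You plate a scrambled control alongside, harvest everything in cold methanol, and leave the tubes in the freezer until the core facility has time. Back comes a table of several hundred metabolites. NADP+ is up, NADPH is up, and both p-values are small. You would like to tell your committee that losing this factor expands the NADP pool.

Could the pool actually have shrunk? Yes. These molecules break down and turn into each other during routine handling. And your knockdown may change what else is in the tube, by depleting glutathione, say, so the two groups needn't lose the same fraction of signal. A small p-value can simply mean a reproducible bias. That explanation is likely but unproven, and we don't know how common reversals are, so you check.

Start with the neighbors. Do nicotinamide riboside, the pentose phosphate intermediates and the products of NADP-dependent enzymes fit your story? If they don't, worry. If they do, you still need new cells, because calibration can't bring back destroyed molecules.

Plate about five wells per group, with extras for protein and spikes. Now comes the part that matters most. Pull off the medium and instantly add cold acetonitrile, methanol and water, 40:40:20, with 0.1 molar formic acid. That stops the enzymes. Leave it on ice for just three minutes or so, because acid also attacks NADPH. Neutralize with nine microliters of fifteen percent ammonium bicarbonate per hundred microliters, and spin cold. Run targeted LC-MS that same day, with a fresh curve for each form and, ideally, labeled standards added at extraction.

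How do you know it worked? Spike each form separately into the solvent for spare wells from both groups. Spiked minus unspiked, divided by the amount added, is your recovery. Watch for the other form appearing, and insist that the recovery difference be much smaller than your effect.

Then add the moles of the two forms and divide by protein. Show your committee each form, the replicate totals, and the fold change with its confidence interval. If the core's table disagrees, say so and trust the validated assay.

Finally, back up a disputed answer. Does overexpression do the opposite? If you suspect the pentose phosphate pathway, feed [1,2-13C]glucose overnight. Lactate M+1 over M+2, corrected for natural abundance, approximates oxidative flux relative to glycolysis. That speaks to NADPH production, though it can't give you pool size.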